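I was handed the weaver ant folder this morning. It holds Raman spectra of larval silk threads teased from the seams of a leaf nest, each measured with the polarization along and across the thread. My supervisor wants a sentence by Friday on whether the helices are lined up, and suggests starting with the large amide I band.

A rushed answer could mistake equal heights at 1658 cm⁻¹ for disorder. Aligned α- and 3₁-helices can occupy one thread and cancel each other's polarization there. I need the helical bands at 1266, 1241 and 1416 cm⁻¹ too, so I'll fit both spectra jointly and compute (I∥ − I⊥)/(I∥ + I⊥) for each. I'll write "consistent with random" only if all four are convincingly near zero. Flat amide I with polarized 1266 and 1416 would mean oriented helices, probably both kinds. I can't trust 1241 alone, since β-sheets contribute. Cancellation is thinly documented, so I'll test for it without assuming it.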